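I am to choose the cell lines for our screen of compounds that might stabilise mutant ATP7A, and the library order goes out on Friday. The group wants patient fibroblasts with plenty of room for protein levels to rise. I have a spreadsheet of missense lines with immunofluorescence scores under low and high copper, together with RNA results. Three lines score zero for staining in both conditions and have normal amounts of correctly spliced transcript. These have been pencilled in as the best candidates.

A stabiliser screen needs lines that are short of protein, and those zeros do not establish that. Endogenous ATP7A can vanish from images simply by spreading out of the Golgi, which is my first suspicion given the normal RNA. We could spend the whole library trying to restore protein that was never lost. Before choosing, I will Western blot all three beside healthy and ATP7A-deleted cells. Any line with a normal band goes to trafficking work instead. Only those with reduced bands remain candidates, and I will check whether they accumulate more protein at 30 °C than at 37 °C.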